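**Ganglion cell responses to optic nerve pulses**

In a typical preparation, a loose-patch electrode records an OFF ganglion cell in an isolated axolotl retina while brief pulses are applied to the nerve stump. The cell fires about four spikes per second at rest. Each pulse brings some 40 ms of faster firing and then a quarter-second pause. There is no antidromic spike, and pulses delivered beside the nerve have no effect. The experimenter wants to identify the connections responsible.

Excitation from coupled neighbors seems the natural reading. However, the bath control only shows that the nerve must be stimulated, and a cell without an antidromic spike may still have its excitability altered by that stimulation. The burst and the pause each need their own test.

Collect 100–200 trials in darkness, spaced 1–1.5 seconds apart, and compare each phase with the 320 ms preceding the pulse. Then repeat on the same cell with gap junctions blocked by 100 µM meclofenamic acid. This comparison matters most. Disappearance of the pause shows that the drug worked, so a burst that remains should not be credited to coupling. It may partly reflect a passing change in intrinsic excitability.

In a separate run, apply 100 µM picrotoxin plus 1 µM strychnine. A pause sensitive to both treatments points to coupled inhibitory amacrine cells.

Expect the pause to go and the burst to stay, but verify this in your preparation, because the evidence is limited to sparse salamander data. Partial blockade, excitatory synapses and efferent fibers remain possible explanations for the burst.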